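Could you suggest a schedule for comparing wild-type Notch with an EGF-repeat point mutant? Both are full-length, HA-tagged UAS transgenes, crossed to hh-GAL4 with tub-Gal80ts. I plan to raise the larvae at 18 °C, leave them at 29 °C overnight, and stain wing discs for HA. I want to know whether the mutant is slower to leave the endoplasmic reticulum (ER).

Overnight induction mixes old and new protein, obscuring exit times. Just two hours at 29 °C gives detectable Notch in single, well-separated posterior cells, still in perinuclear ER puncta.

For each genotype, first stain unshifted, two-hour and overnight siblings for HA and Calnexin99, imaging the full cell height. Once unshifted discs are blank and the two-hour signal lies in the ER, pulse fresh larvae, return them to 18 °C, and fix after 0, 1, 2 and 4 hours. Compare ER exit across that series, and keep the overnight discs to look for endosomal defects that a short pulse can miss.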